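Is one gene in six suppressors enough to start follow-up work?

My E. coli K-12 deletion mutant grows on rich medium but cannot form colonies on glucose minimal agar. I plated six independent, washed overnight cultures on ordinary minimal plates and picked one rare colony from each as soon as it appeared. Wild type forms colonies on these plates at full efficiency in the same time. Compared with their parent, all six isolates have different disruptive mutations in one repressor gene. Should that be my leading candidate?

Yes. Recurrence can mislead when an assay also rewards improvements in normal cells, as days of competition at a spreading edge do. In that case you need wild-type isolates taken through the same selection.

Your wild type already forms colonies at full efficiency, and you selected only for colony formation in a single plating. There was essentially no opportunity to enrich general improvements. Six independent disruptions therefore point strongly to the repressor. Rebuild one allele in the unselected mutant, test growth on minimal agar, and check that supplying the intact repressor gene reverses the rescue.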